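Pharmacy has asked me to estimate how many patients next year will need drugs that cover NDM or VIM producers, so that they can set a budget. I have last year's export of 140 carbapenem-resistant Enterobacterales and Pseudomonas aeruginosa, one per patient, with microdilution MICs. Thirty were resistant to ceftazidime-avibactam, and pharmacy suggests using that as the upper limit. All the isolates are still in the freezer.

Thirty is no ceiling. Working metallo-β-lactamases can go unnoticed at the zinc levels of routine broth, even by microdilution, and I cannot borrow a correction because the missed fraction varies between collections. I will have all 140 screened by PCR for NDM, VIM and IMP, whatever their species. Susceptible carriers then get a meropenem inactivation test with and without EDTA, since a disrupted gene could explain them as well as zinc could. I will base the budget on active producers from both susceptibility groups, listing unresolved carriers separately.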